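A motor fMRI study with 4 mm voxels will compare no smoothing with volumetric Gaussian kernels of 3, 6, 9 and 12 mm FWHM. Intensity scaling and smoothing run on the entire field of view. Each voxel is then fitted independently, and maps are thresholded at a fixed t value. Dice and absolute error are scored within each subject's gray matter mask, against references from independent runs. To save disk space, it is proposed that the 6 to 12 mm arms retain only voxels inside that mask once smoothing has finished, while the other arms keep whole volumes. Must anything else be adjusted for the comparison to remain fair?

What matters here is whether any discarded voxel could still influence a number you score. The obvious route is smoothing, since a 12 mm kernel draws substantial signal from white matter and CSF into gray matter. Masking beforehand would change the values near the boundary, and change them most for the widest kernels. But you mask after smoothing has finished, so those contributions are already in the retained voxels. Intensity scaling also uses the entire field of view, so its factor is the same whatever you later keep.

The model fit offers no route either. Each voxel's estimate and t value depend on its own time series and the design, so deleting its neighbours changes nothing. It would be different if you pooled noise estimates across space, but your fits are independent.

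Thresholding is where unequal volumes often cause trouble. False discovery rate control, random field correction and cluster extent thresholds all depend on which voxels are included, and would treat masked and whole volumes differently. A fixed t cutoff has no such dependence, so a given gray matter voxel passes or fails identically either way.

That leaves the scoring. The unsmoothed and 3 mm arms will still contain voxels outside gray matter, including any false positives there, but Dice and absolute error are computed within the same subject's mask for every arm. Those extra voxels never enter either metric, and the references come from independent runs that this storage choice does not alter. With 4 mm voxels the mask will be coarse at tissue boundaries, but it is equally coarse for all five arms.

You do give up the ability to examine spread beyond gray matter in the larger kernels without rerunning the smoothing, but that is outside the comparison you describe. Every value entering your scores will be the same as if you had kept whole volumes throughout, so nothing else needs adjusting. Go ahead and save the disk space.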